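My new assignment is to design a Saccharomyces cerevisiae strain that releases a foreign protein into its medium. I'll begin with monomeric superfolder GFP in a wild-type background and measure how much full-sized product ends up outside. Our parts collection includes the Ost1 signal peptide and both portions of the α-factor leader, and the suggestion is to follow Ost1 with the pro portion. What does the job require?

The suggestion is appealing, with one part for entering the endoplasmic reticulum (ER) and another for leaving it. Yet this GFP is secreted less well from the combination than from Ost1 by itself. Behind the α-factor signal peptide, the pro region earns its place mainly by getting GFP out of the cytosol and into the ER. Ost1 needs no such help, and appears to send the chain through before it can fold. The receptor Vps10 then diverts some GFP to the vacuole, taking a bigger fraction when the pro region is present.

My default is therefore a direct fusion. The winner does change from lab to lab and protein to protein, so I need to do the following.

1. I'll build Ost1 alone, the combination and the complete α-factor leader with the same promoter and vector.
2. I'll pick a few clones of each, match them for copy number and grow them side by side.
3. I'll immunoblot equivalent amounts of medium and cells, reading both quantity and product size.
4. If the exact N-terminus matters, I'll check it by mass spectrometry. Incomplete processing would point me first to the direct fusion, which depends on neither Kex2 nor Ste13.
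5. If yield remains low, I'll image the cells. Vacuolar GFP calls for vps10-104, the allele lacking domain 1. I can expect two to three times the secretion from the direct fusion, and roughly eight times from the combination, which starts lower. Unlike a full deletion, this allele leaves carboxypeptidase Y sorting mostly intact.
6. When we change proteins or move to very high expression or production scale, I'll repeat the comparison, as the ranking and the Vps10 gain could both shift.

I'll clone Ost1 directly onto GFP first, and keep it unless another leader puts more correctly processed protein in the medium.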